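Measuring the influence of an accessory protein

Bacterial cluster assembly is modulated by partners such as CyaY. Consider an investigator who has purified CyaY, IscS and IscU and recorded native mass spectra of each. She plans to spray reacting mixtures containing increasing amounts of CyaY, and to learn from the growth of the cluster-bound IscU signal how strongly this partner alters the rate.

Such a titration requires a control reaction that works properly in the electrospray solution. Ammonium acetate, the conventional solution, already inhibits IscS-driven assembly, so a regulator would be judged against a suppressed baseline. Spectral quality gives no indication of this problem.

The appropriate medium is deoxygenated 200 mM ammonium formate at pH 8.0. Under anaerobic conditions, 0.2 µM IscS is added to 10 µM zinc-depleted IscU, 20 µM ferrous ammonium sulfate, 50 µM L-cysteine and 2 mM DTT.

Formate has a smaller inhibitory effect of its own, which must be measured first. Reactions with and without CyaY are monitored at 456 nm in formate and in 50 mM Tris, 150 mM NaCl, pH 8.0. With absorbance expressed as ε = A/(IscU concentration × path length), the ratio of initial slopes between buffers estimates that effect. The same traces reveal whether CyaY acts similarly in both media.

Fresh mixtures are then infused, and their cluster-bound fractions are compared with the optical curves, allowing for dead time. The resulting rates describe regulation in formate and should not be read as cellular values.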